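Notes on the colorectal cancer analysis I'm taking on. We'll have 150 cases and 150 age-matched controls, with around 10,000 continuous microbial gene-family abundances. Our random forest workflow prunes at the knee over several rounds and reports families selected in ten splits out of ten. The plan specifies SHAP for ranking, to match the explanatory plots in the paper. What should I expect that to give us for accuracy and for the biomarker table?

Age could easily masquerade as cancer in a comparison like this, but the matching deals with it.

The ranking is being picked for presentation, yet it also feeds a pass-or-fail decision that has to come out the same way ten times. A hard boundary turns slight changes in score into changes in membership, and insisting on a perfect record accumulates those changes as losses. Predictions are more forgiving, as a near-duplicate can replace whatever falls out.

For us, a cancer-associated family could sit above the knee nine times and lose out to its correlated neighbors in the tenth. I expect accuracy to depend little on the metric, but the table could be thin or blank. Readers would take that to mean that no microbial function is reliably associated with the disease.

SHAP's theoretical appeal doesn't tell me how stable it will be. In practice, averaged Gini can keep a unanimous set where SHAP loses everything in the first round. Results elsewhere are mixed, so I need my own side-by-side selection frequencies, with the splits held fixed.

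I'll make Gini the starting point: 20 forests per training set, a fresh seed and validation subset for each, and normalized importances averaged before the cut. Each round's table will show families chosen in all ten splits and in at least eight. Should cases separate easily and the best round leave very few, I'll reopen the preceding rounds, because pruning can remove informative families without lowering AUC.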